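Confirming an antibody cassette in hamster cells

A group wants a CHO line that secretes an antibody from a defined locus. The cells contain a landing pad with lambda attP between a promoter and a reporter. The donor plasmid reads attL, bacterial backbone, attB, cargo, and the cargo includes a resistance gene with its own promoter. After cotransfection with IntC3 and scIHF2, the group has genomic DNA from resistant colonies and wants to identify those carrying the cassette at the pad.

Begin by drawing the donor opened at attL. Although attB is the natural partner of attP, IntC3 tends to choose attL when offered both, and it inserts the entire plasmid. A screen designed solely for attB junctions can therefore reject every targeted colony. The working map is:

pad promoter – attP – backbone – unused attB – cargo – attL – pad reporter.

Amplify from the pad promoter into the backbone, and from the far end of the cargo into the reporter. In parallel, run promoter-to-cargo-start and backbone-to-reporter reactions, which together indicate insertion through attB. A backbone-free insertion would place cargo next to the pad on both sides.

Subclone positive colonies, sequence both junctions, and confirm the internal order by PCR. Check copy number on a Southern blot, using a fragment that reaches into flanking genomic DNA. If the production line must lack bacterial DNA, arrange a separate excision step.

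The preference rests on limited evidence from one human cell line, so the parallel reactions also test whether it holds in hamster cells.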